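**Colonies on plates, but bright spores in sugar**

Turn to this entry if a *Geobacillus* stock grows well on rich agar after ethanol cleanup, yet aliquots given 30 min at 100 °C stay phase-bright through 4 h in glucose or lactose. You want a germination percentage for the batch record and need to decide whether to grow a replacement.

**Likely cause:** The aliquots received two activation treatments. Ethanol and heat each activate *Geobacillus* spores, but heating after ethanol essentially abolishes their response to these sugars. Bright spores here do not show that the batch is bad, and a replacement handled identically invites the same failure.

**Action:** Reserve heat activation for water-washed batches. Keep this stock, draw a fresh aliquot that has had its four water washes after ethanol, and assay it without the heat shock in 100 mM sugar for 4 h at 55 °C. Record that aliquot's percentage of dark and grey spores.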